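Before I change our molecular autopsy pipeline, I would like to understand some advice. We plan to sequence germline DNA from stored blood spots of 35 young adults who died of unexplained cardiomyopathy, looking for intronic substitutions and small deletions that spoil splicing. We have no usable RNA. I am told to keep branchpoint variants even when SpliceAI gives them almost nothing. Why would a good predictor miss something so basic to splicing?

The reason is unknown. Branchpoints matter because U2 snRNA pairs with the sequence around them, but that explains the damage and leaves the low scores unexplained.

The loss itself is established for human germline variants like yours, at branchpoints within about 40 nucleotides of the acceptor. SpliceAI 0.5 or CADD 20 removes about nine in ten known pathogenic ones, and a variant scoring zero in SpliceAI can still disrupt splicing severely. Selecting by position works whatever the explanation.

Give BPHunter your quality-checked GRCh37 or GRCh38 VCF before any score filtering. Retain substitutions and deletions touching positions −2 to 0 of mapped branchpoints 3–100 nucleotides upstream of acceptors, with BPHunter scores of at least 3. Put whole-motif deletions and changes at 0 or −2 first, especially at an intron's only branchpoint with a consensus match, several supporting sources and little population variation.

Since you lack RNA from the deceased, test the leading candidates by exon trapping, comparing exon skipping and intron retention with matched reference constructs.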